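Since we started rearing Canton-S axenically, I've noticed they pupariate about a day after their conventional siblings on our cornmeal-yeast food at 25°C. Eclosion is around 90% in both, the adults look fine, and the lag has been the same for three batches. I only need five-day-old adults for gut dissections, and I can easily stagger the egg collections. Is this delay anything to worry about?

No, a delay of about a day is normal for axenic flies on cornmeal-yeast food. Gut bacteria, particularly Acetobacter and Lactiplantibacillus, support larval nutrition and growth signaling, so larvae take a little longer to reach pupariation without them. With 90% eclosion, healthy adults and the same lag across three batches, your cultures are behaving as they should.

I'd set up the axenic egg collection a day ahead of the conventional one and count adult age from eclosion. Clear the vials, collect both groups over the same 24-hour window near peak emergence, and dissect five days later at the same time of day. Keep egg density similar, perhaps 30 to 50 per vial, and match sex and mating status, since mating noticeably enlarges the female midgut. Extra yeast often narrows the lag, but diet also affects the gut, so I'd keep your recipe as it is.

While the adults age, transfer both groups every two or three days, using sterile food and aseptic technique for the axenics. Avoid flipping daily, because conventional flies replenish their gut bacteria from the food and can lose much of their load.

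If you aren't already doing so, plate a few homogenized adults from each batch on MRS and a general rich agar on dissection day, with conventional flies as a positive control, and incubate for two to three days at 30°C. The lag is a handy informal check too: if an axenic vial suddenly keeps pace with the conventional ones, test it for contamination before using it.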